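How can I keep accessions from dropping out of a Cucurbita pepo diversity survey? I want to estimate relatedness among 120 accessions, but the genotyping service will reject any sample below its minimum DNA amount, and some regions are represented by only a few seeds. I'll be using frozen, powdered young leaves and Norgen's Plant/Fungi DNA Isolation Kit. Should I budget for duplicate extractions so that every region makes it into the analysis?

Running two standard preps and pooling them is the usual first resort, but it doubles your column bill and repeats a step that costs you DNA, the 65°C lysis. With that kit, young C. pepo leaves yield about threefold more when lysed unheated. One such prep should therefore beat two heated ones, giving your scarce accessions a better chance of staying in the survey. Incubate the powder in lysis buffer for 10 minutes at about 25°C, continue normally, and save second extractions for samples that still measure too low.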